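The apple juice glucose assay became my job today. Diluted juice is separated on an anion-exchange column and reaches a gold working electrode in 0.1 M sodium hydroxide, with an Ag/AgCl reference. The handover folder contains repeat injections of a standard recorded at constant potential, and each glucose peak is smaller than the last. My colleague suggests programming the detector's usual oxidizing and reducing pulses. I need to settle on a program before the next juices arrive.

The working electrode is gold, so glucose is being oxidized on the gold itself, with alkalinity supplied by the eluent. A fading response at constant potential is the familiar fouling of that surface, and brief anodic cleaning is the established cure.

I would hesitate if this were a composite in neutral buffer, with platinum generating hydroxide and nickel reacting with the sugar. Oxidized nickel is thought to retain gluconate, and there I'd use roughly −0.2 V for 60 s after each scan, since slightly positive holds hurt reuse. My detector has no nickel, so that concern doesn't apply.

I'll take my colleague's suggestion and load a conventional three-step waveform. It detects near +0.05 V for 400 ms, cleans near +0.75 V for 200 ms, and reduces the gold oxide near −0.15 V for 400 ms. I'll check those values against the cell manual and let the baseline settle. Once replicate standards give steady areas and a blank shows no carryover, I can calibrate and run the juices.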